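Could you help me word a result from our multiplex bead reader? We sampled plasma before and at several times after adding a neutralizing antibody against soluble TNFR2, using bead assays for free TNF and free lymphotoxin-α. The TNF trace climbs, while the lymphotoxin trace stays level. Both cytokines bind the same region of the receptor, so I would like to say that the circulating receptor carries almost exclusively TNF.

That statement could overlook a whole pool of bound lymphotoxin. Sharing a binding region does not guarantee that an antibody frees both cytokines, and your beads report only free molecules.

Preload immobilized TNFR2 with each cytokine separately. Keeping that cytokine's concentration steady, add your antibody or an isotype control for about six hours, then wash and measure what stays attached. Displacement equals 1 − (antibody signal / isotype signal), using blank-corrected values.

Selective release has little documentation, so let this test decide. Unless lymphotoxin comes off, call its trace inconclusive and measure its complexes directly.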